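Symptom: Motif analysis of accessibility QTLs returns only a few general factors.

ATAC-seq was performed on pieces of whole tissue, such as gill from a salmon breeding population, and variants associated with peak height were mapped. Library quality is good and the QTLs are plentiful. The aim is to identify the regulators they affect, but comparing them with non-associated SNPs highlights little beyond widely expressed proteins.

**Likely cause:** Gill mixes ionocytes, pavement cells, mucous cells and others. A regulator specific to one population touches few peaks, and the remaining peaks wash out its enrichment. Tighter control matching leaves this problem intact.

**Remedy:** Get single-cell ATAC data for the same tissue and life stage. Fish outside your population are fine. Define each cell type's accessible regions, placing commonly open ones in a separate group. Within each group, compare the QTLs with tested, non-associated SNPs from those very same regions. Genome-wide controls would mistake ordinary differences in motif abundance for disruption.

Score both alleles, flag differences above a cutoff (try 2 and nearby values), and compare flagged proportions by Fisher's exact test. Adjust across all motifs and groups. Retain the original analysis for general factors.

**Verification:** Expect modest significance. This remedy has had little validation across tissues, so confirm that each hit's QTL regions are preferentially open in cells expressing the suspected regulator.

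**If nothing changes:** The sample may be dominated by one cell type, or the relevant QTLs may be undetectable in bulk.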